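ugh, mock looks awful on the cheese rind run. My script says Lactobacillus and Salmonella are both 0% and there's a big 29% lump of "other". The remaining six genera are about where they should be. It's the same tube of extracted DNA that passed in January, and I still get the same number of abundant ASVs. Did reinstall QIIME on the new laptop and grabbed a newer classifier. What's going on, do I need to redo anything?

This is almost certainly a naming change from the new classifier, and you shouldn't need to redo any lab work. The same DNA, the same number of abundant ASVs and six normal genera all suggest that your missing two are sitting in "other".

Lactobacillus was split in 2020. If this is the Zymo mock, its L. fermentum is now Limosilactobacillus fermentum, which a script looking for the old name will miss. Salmonella is hard to separate from its relatives on a short 16S read, so it has probably been left at Enterobacteriaceae or given a neighbouring genus. Together they should make up about 29% of that mock's 16S reads, just the size of your lump.

To confirm, run qiime metadata tabulate on your taxonomy and representative sequences, and read the full labels of the biggest ASVs in "other". Then compare them with January's. With the same trimming and default hashed IDs, identical sequences will have identical feature IDs. If they don't match, check primer removal and truncation settings, and compare them with the supplier's reference sequences.

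Then update the script's name mapping and rerun the summary. Better still, score the mock directly against those references, so that database updates can't break it. Avoid relabelling all unresolved Enterobacteriaceae as Salmonella, which could cause quite a scare in cheese samples.

The rind lactobacilli will be affected too, turning up as Lacticaseibacillus, Lactiplantibacillus and so on. If you're comparing with earlier runs, reclassify everything with one classifier and record its version.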